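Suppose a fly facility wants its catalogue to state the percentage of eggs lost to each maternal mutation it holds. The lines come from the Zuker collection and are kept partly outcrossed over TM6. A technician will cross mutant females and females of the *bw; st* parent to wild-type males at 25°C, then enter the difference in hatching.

**1. Is that difference a dependable entry?**

No. This parent can hatch only half its eggs, against over four-fifths for mutant/TM6 mothers, so the baseline moves the answer by about 30 points. Run both.

**2. What if the controls disagree?**

Stage timed embryos, then reanalyze every genotype without eggs that have not completed cycle 1, the period when the parent's eggs most likely fail. This can reveal a later mutant delay but discards earlier effects.

**3. What belongs in the catalogue?**

Staging cannot apportion hatching loss, so list all three hatch rates and both staging results.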